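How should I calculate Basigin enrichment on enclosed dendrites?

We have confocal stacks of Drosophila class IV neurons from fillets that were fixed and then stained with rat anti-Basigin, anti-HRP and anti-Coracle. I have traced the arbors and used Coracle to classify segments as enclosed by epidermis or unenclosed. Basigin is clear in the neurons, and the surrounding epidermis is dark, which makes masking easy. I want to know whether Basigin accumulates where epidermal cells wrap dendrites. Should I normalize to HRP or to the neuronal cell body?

Images like yours arise when the tissue meets fixative before it meets this antibody. Neurons and neuromuscular junctions still stain, but epidermal Basigin can become undetectable, for reasons that remain unclear. Your ratio could therefore omit the very cells doing the wrapping. Neither denominator restores that signal, and good neuronal staining offers no reassurance about it.

You need new preparations, labeled while alive. Incubate each fresh, unfixed fillet in anti-Basigin for 15 minutes at room temperature, initially at 1:100 in saline containing no detergent. Rinse in PBS for 3 minutes, three times over. Immediately fix for 18 minutes in 4% paraformaldehyde, rocking gently at room temperature.

Next, wash, permeabilize and block in Tween-20 buffers. Try 0.3%, which is only a starting value. Add anti-HRP and anti-Coracle, follow with secondaries, then wash and mount. Avoid Triton X-100 throughout, as is advised for this antibody, but don't expect a detergent change to help the epidermis without the live step.

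Include a no-primary set and a set done your old way, all imaged identically. Choose the dilution that best shows the epidermis, where you should find Basigin at cell borders and along some dendrite segments together with Coracle. Only then compare background-subtracted intensity on enclosed and unenclosed segments within each larva.

Interpret that ratio as accessible surface Basigin, because internal pools go unlabeled. The method has only qualitative support, and live antibody binding could create clusters, so see whether GFP protein traps show the same enrichment, bearing in mind that tags can also move proteins. Finally, signal on a dendrite may belong to either cell. Tagged Basigin expressed solely in epidermis does follow dendrites, which argues for an epidermal share. Knocking it down in the epidermis would test that in your samples.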